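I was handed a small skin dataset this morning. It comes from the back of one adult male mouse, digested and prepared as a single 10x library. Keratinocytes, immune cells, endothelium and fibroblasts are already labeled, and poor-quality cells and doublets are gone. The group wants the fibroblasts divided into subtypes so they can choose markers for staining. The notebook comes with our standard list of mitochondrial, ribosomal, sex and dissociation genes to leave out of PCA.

Do I need anything beyond that list? I would if I were merging libraries, particularly one per condition. Cmss1 and Cdk8 look like any other mouse genes, yet they can run high in every cell type of one preparation and create a false subtype. For merged data I put them beside Gm42418 and Malat1 among my exclusions, and I look for further genes whose library difference repeats across unrelated lineages.

All these fibroblasts came out of the same library, though. There is no offset between preparations for PCA to pick up, so the notebook can run as written.

I will subset the fibroblasts, recompute variable genes, take out the standard list, and then scale, run PCA and cluster. I will try a few resolutions and keep the groups that have several consistent markers. For staining, I want genes that are detected in most cells of a subtype and are scarce in the surrounding skin. My summary will say that the subtypes come from one animal, so the staining should use additional mice.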